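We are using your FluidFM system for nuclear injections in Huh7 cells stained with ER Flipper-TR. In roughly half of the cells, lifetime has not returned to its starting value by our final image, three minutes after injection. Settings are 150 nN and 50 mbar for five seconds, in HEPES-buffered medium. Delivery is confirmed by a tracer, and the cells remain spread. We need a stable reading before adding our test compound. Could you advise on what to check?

Three minutes may simply be too short for recovery, most likely because some nuclei receive more volume than others. First, follow about ten cells every two minutes for 15 to 20 minutes, alongside untouched cells and cells punctured without pressure. Then check the following:

- If slow recovery goes with brighter tracer or a larger increase in nuclear area, reduce the volume. Try 20 to 30 mbar for two to three seconds, confirming delivery. You can check this correlation in your existing images.
- If punctured controls also recover slowly, entry or withdrawal is responsible. If your probe is pyramidal, pulling it out may stress the ER and envelope again, so image just before and after retraction. If lifetime steps up, try a sharpened cylindrical probe (1 µm aperture, 50° bevel), which loads the cell more locally and tends to avoid that rise. You can also try 50 to 100 nN, using the lowest force that reliably delivers, though pyramids may need more. Retract at about 1 µm/s or less. Clean or recoat the probe if retraction curves show adhesion.
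- If untouched cells also drift, check the medium temperature, evaporation and illumination. Allow 20 to 30 minutes for equilibration, keep the dye concentration constant and minimise light exposure.

Add your compound once three consecutive readings agree within the variation of untouched cells. A stable but offset plateau can serve as that cell's baseline, provided you include injected vehicle controls with matching timing. If the compound itself must be injected, compare full time courses against vehicle injections instead.

A large tracer, such as 70 kDa or larger dextran, is useful here because continued leakage into the cytoplasm reveals an unsealed envelope, even in well-spread cells. Exclude those cells.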